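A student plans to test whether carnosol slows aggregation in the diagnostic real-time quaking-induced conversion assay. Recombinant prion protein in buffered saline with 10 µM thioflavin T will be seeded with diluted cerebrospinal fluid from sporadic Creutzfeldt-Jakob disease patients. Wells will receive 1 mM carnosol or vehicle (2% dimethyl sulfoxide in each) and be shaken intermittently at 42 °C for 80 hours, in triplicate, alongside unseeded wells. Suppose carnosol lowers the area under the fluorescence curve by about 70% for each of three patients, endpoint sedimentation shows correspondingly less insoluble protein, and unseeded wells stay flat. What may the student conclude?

Thioflavin T fluorescence rises as seeds convert recombinant prion protein into amyloid, so a smaller area under the curve suggests that aggregation was delayed or reduced. A compound can also lower the signal by quenching or displacing the dye, but sedimentation does not depend on fluorescence, and it shows a corresponding fall in insoluble protein. The flat unseeded wells indicate that the signal depended on the added patient material.

Dimethyl sulfoxide can influence protein aggregation, so could it account for the difference? It would have to differ between the groups, or suppress the control reaction so much that there was little signal to compare. Here both groups contain 2%, and the vehicle wells aggregate well enough to reveal a large reduction by two methods. Any shift the solvent causes in the baseline is shared and does not explain the 70% fall.

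The triplicates establish technical consistency, while agreement across three patients shows that the effect is not peculiar to one sample. Lag times and slopes from the same curves would show whether aggregation starts later, proceeds more slowly or both.

The student may conclude that 1 mM carnosol inhibits prion protein aggregation seeded by sporadic Creutzfeldt-Jakob disease cerebrospinal fluid under these assay conditions, lowering integrated fluorescence by about 70% relative to vehicle and leaving less aggregated protein at 80 hours.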